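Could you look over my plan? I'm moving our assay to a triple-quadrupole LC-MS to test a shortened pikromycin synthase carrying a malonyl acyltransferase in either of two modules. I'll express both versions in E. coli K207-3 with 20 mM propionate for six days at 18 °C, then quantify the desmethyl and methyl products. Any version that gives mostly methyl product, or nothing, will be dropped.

Change the host and feed before dropping either version. On propionate alone, malonyl-CoA supply limits the desmethyl product, so a usable domain can give mostly methyl product or nothing detectable.

Integrate Rhizobium trifolii matC and matB under lacUV5, so that the cells import malonate and activate it to malonyl-CoA. At induction, add 20 mM disodium malonate at neutral pH alongside your propionate. This can move the ratio more than a hundredfold toward desmethyl product. Measure both titres on your new instrument, and choose which versions to keep from the supplemented cultures.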